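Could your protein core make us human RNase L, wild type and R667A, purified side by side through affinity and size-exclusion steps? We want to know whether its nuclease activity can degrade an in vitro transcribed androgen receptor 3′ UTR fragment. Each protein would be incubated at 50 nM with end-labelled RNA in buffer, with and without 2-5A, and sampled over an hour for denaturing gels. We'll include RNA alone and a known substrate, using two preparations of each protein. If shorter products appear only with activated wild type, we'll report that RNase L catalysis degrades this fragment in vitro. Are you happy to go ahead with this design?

A long, unprotected RNA incubated for an hour will reveal almost any stray ribonuclease, so my first concern is what the activated wild-type tube might contain that the others lack, apart from working RNase L.

It could contain a host nuclease that happened to copurify more heavily with wild type. Side-by-side purification through two steps makes that less likely, and two preparations guard against a single dirty batch. More decisively, an ordinary contaminant would cut without 2-5A as well, so it would fail the stated criterion. The 2-5A stock could itself bring in a nuclease or metal ions, but the same stock goes into the R667A reaction, where those products would also appear. RNA alone covers breakdown in the buffer. To mislead us, a contaminant would have to require 2-5A and follow wild type through both preparations while avoiding the mutant, which I find implausible.

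The mutant might also differ in folding as well as catalysis. Size exclusion would reveal gross aggregation, and a subtler defect would not undermine the inference, because activator dependence is established within the wild-type preparation itself. Any residual mutant activity would be visible on the gel and could not create a false positive under this rule.

If the fragment stays intact, the known substrate distinguishes inactive enzyme or spoiled activator from a resistant RNA. An end label shows only products that retain that end, but the time course of full-length loss and shorter bands is sufficient to demonstrate cleavage.

I also consider how the transcript differs from the cellular message, which has bound proteins and may fold differently. RNase L cuts many single-stranded RNAs after UU and UA, so cleavage at 50 nM would say little about selectivity or regulation in cells. The proposed statement, however, is only that its catalysis degrades this fragment in vitro, and these comparisons support exactly that.

Yes, I am happy for us to make both proteins and proceed with the experiment as described.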